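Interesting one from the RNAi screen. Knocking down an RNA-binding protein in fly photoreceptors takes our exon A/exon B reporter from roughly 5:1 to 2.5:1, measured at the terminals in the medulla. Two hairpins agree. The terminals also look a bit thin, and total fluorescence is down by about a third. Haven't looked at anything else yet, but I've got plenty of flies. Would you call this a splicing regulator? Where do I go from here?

I'd call it a candidate for now. Two hairpins make an off-target effect unlikely, but thin, dim terminals suggest unhealthy axons, where altered transport or turnover of the two reporter proteins could shift the ratio without any change in splicing.

The deciding experiment is RT-PCR across the reporter's alternative exons. Start with about 30 heads per sample and three independent replicates, against a control hairpin with the same driver. If the RNA shifts about twofold too, the effect on isoforms is real. If it doesn't, pursue protein handling or axon maintenance.

With flies to spare, I'd also do the following:

- Image photoreceptor cell bodies and terminals in the same animals, examining each channel separately. Compare knockdown with control within each compartment, since even healthy terminals can favor the dominant exon more than cell bodies do, at least in larval motor neurons. A knockdown effect confined to terminals points to an axonal cause.
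- Stain with 24B10 in newly eclosed and week-old flies to distinguish poor development from degeneration.
- Restrict knockdown to adults with tub-Gal80ts, shifting from 18 to 29°C for about five to seven days. A shift that precedes thinning argues against secondary damage.
- Test a reporter expressing both fluorophores independently of splicing, if you have one. Its ratio should stay put.

If the RNA result holds, check the endogenous exons in dissected retinas and rescue with an RNAi-resistant construct. That would justify "splicing regulator," while calling it direct would take CLIP or binding-site mutations.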